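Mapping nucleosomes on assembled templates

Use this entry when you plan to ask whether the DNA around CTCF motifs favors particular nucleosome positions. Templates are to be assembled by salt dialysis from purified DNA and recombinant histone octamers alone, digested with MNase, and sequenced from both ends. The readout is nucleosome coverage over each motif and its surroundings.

Histones are the only proteins in this assembly. In chromatin from cells, CTCF sites can give central fragments that overlap the nucleosome size range. Whether those reflect CTCF or a fragile nucleosome comes out differently in different labs, so cellular samples need a length-by-position check, and ChIP before the particle is named. Here there is no CTCF to protect the motif, so that ambiguity does not arise.

1. Titrate MNase to give mostly mononucleosomes, because overdigestion cuts within the core.

2. Digest naked template alongside, because MNase has sequence preferences that can resemble positioning.

3. Align the pairs and retain 130–200 bp fragments. This includes the 147 bp cores that a higher cutoff would waste.

4. Plot midpoints for position and normalized coverage for relative occupancy, using the same settings for all templates so that they can be compared.

5. Repeat with an independent assembly, because histone loading affects the pattern.

Read a reproducible peak over the motif that is absent from the naked control as a nucleosome, just as you would elsewhere on the template.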